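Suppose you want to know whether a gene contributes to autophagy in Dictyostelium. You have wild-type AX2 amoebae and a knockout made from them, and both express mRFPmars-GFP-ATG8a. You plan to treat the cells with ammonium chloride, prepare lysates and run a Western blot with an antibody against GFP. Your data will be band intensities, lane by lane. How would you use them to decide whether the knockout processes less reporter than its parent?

The band to measure is RFP and GFP still joined together. You may have learned to look for free GFP, but with this reporter in NH4Cl-treated amoebae, neither free GFP nor free RFP is detectable. Cells lacking ATG12, ATG16 or both make less of the joined product than wild type. Look only for free GFP and you miss that difference, because every lane is blank there.

So here is the procedure. First, add a known autophagy-deficient strain to your experiment. Give all the strains 100 mM NH4Cl twice, for two hours each, and then lyse them. That schedule works, though it hasn't been shown to beat others.

Second, keep everything from 20 to 100 kDa on your membrane. Allowing for linkers, the calculated sizes are about 70 kDa for the whole reporter, 54 for the pair and 26 for GFP alone.

Third, identify your bands. One way is to probe for GFP, RFP and ATG8a. The whole reporter should bind all three antibodies, and the pair only the first two.

Fourth, compare the pair across your identically treated strains. On the anti-GFP blot, you can calculate RFP-GFP / (RFP-GFP + full-length reporter), though that relative index is an unvalidated suggestion.

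Now, why do the fluorophores stay together? Probably autolysosomes remove ATG8a while the pair resists digestion. Live imaging fits this idea, since the mutants have a smaller share of autolysosomes, though they still form some. But clipping elsewhere in the cell or during lysis remains possible, and if it dominated, the band would measure autophagy poorly. The mutants might then yield less through differences in expression or other proteolysis, and their proteasomal activity is indeed lower.

Does that change your procedure? It limits what you can claim about where the cut happens, but the choice of band stands. Run both controls and score joined RFP-GFP.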